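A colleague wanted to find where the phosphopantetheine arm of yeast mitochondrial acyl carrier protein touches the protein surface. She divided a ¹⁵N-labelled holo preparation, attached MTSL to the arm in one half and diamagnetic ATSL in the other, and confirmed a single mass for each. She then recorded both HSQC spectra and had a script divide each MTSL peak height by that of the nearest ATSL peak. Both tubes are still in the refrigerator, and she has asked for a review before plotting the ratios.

The reference should be replaced before plotting. ATSL's slightly different head group can trap a flexible arm in two long-lived states, doubling the most informative peaks without changing the mass. Her script would then pick one component, inflating ratios roughly twofold and overestimating distances. Evidence for this behaviour is limited, but counting peaks against a holo spectrum would reveal it. She should finish all paramagnetic measurements, add fivefold excess ascorbic acid to the MTSL tube, and incubate for two hours at 25 °C. After confirming the pH and complete peak recovery, she should record her reference from that tube.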